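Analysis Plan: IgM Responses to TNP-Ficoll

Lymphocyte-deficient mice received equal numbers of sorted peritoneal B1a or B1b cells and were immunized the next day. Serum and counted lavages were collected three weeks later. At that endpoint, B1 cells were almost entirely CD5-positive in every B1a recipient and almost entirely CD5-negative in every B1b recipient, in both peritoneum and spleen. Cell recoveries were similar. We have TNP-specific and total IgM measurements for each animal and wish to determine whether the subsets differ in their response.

The primary analysis will compare TNP-specific IgM directly between the two transfer groups. We will apply Welch's t-test to log titers, with the mouse as the experimental unit, and report the ratio of geometric means with its 95% confidence interval. All individual values will be displayed. Total IgM will be summarized alongside them to confirm functional reconstitution.

Such a comparison can mislead when animals given B1a cells build up a substantial B1b population, whether by losing CD5 or through expansion of sorting contaminants. The groups then share cells of the same type, a true difference can disappear, and titers must be related to each subset's recovered number. Here, every recipient still carried the phenotype it was given. Group assignment therefore describes the cells present, and no adjustment for composition is needed.

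Findings on graft stability are sparse and differ among laboratories, so anyone repeating this protocol should confirm it by endpoint CD5 staining. For the present cohort, we will interpret the group contrast as the difference between subsets for this antigen and interval.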